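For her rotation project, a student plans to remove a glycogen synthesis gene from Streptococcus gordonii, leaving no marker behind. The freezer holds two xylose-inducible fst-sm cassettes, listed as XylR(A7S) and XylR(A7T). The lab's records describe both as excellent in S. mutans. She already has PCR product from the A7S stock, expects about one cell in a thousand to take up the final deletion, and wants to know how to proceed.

Equal selection in one species can conceal a thousandfold difference in its relative, even between cassettes separated by one repressor residue.

**Question 1. Should she use the product she already has?**

She should start with A7T instead. In S. gordonii, A7T can be expected to reduce colony counts about a thousandfold, whereas A7S gives virtually no selection. The S. mutans records cannot reveal this. She should sequence the repressor, promoter, ribosome binding site, and toxin gene before trusting either label.

**Question 2. What should she measure before attempting the deletion?**

That expectation rests on a single strain, so she should insert both variants at her glycogen locus and titer several clones with and without 1% xylose. The ratio R, uninduced over induced CFU/mL, should reach 1,000, with healthy uninduced growth. If neither variant passes, she should test another locus.

**Question 3. Could extra screening rescue a variant with R near one?**

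It would be impractical. The correct fraction is p = f/(f + 1/R), and a 95% chance of success takes ln(0.05)/ln(1 − p) colonies. At her f of 0.001, that is around 3,000, compared with five when R is 1,000.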